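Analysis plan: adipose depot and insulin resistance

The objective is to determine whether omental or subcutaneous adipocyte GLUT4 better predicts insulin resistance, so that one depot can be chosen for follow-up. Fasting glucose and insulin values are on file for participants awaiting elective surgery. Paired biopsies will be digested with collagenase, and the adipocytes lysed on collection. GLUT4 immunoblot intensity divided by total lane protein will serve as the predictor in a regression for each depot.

Sample eligibility. The primary analysis will include only lysates prepared without bovine serum albumin (BSA) at any stage, digestion included. Extra washes will not qualify a sample, since BSA persists through them and inflates measured protein. The resulting underestimate of GLUT4 could vary between preparations and favor the wrong depot.

Pilot. Because yield without BSA is sparsely documented, surplus tissue will first be divided between BSA-containing and BSA-free isolations. We will record recovery, inspect membranes for a heavy band around 60 kDa and probe for BSA.

Band assignment. GLUT4 will be quantified near 54 kDa. Signal at 60–65 kDa that tracks albumin will be treated as nonspecific and excluded.

Linearity. Across loads of 2.5–20 µg, each lane's fraction of summed signal will be divided by its fraction of summed load. Values should approach 1. Replicate agreement will not suffice, because saturated bands also agree.

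Modeling. Regressions will be fitted once these checks pass, using lanes of about 10 µg with total protein imaged directly after transfer.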